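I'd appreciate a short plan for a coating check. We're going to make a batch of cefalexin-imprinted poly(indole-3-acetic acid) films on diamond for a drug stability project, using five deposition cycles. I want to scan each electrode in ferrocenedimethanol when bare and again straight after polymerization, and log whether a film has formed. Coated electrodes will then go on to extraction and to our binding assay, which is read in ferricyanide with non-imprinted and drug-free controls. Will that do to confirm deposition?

Yes, ferrocenedimethanol suits that job. Its weakness on this polymer appears after the template has been extracted, when the film no longer clearly hinders it and its peak says little about cefalexin rebinding. Both of your scans come before extraction, and the unextracted film does suppress its current. You are also drawing no conclusion about binding from them, since that comes from your ferricyanide assay.

Record a cyclic voltammogram of ferrocenedimethanol on each clean diamond electrode and note the peak current. Rinse with ultrapure water, run your five deposition cycles and rinse again. Repeat the voltammogram with the same probe concentration, potential window and scan rate, so that the two traces are directly comparable. Treat the non-imprinted electrodes in the same way.

Overlay each pair of traces and enter both peak currents in the batch log. Where the peak is clearly suppressed after polymerization, record the film as deposited, rinse the electrode and send it on to extraction.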